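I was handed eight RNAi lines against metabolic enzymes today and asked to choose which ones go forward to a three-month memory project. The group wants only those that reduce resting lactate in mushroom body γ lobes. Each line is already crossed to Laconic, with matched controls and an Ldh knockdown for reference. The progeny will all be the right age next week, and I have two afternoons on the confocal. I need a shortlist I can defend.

My default would be live imaging, but so few brains per line, sampled at different hours, could give me the wrong shortlist. Resting differences persist through brief cold fixation, so I can collect at one circadian time. I'll dissect quickly in PBS, fix uniformly for 45 minutes in ice-cold 4% paraformaldehyde, and shortlist lines whose γ lobe YFP/CFP exceeds controls, meaning less lactate. Ldh knockdown should qualify. Since validation is scant, I'll reject nothing unless identically processed and stored brains bathed in 40 mM lactate read lower than PBS controls.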